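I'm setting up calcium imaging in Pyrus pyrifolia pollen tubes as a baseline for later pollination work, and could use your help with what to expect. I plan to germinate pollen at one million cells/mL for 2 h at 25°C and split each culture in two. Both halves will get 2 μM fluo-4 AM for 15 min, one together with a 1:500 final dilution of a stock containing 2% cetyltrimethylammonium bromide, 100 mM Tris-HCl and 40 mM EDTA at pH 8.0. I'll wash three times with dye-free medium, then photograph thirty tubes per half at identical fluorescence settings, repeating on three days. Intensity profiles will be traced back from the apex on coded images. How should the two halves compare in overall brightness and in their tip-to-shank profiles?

Let's start with what AM loading relies on. It was developed for animal cells, where the ester reaches a bare membrane intact, crosses it and is cleaved inside. A pollen tube has a wall that can hinder delivery, and extracellular esterases can convert the dye to an impermeant form before it enters. With only 2 μM for 15 minutes, we should expect weak unaided loading, which a little detergent could improve considerably.

Could that detergent damage the tubes enough to spoil the comparison? After dilution we have 0.004% CTAB, about 110 μM, which is roughly a tenth of its critical micelle concentration in water. That could still injure naked cells, but a million pollen grains per millilitre supply abundant wall material and negatively charged pectin to bind a cationic detergent. The free concentration should be considerably lower, and exposure is brief and followed by three washes. To erase the gradient, leakage would have to persist and outrun calcium removal along the shank. We may see that in occasional tubes, but it is unlikely to dominate.

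We should also consider whether EDTA could starve the tip of calcium. It ends up at 80 μM, so it binds only a modest share of the calcium in a typical germination medium containing around a millimolar, and it is washed out before imaging.

So we expect the CTAB half to be clearly brighter, with fluorescence highest in the apical region and declining over roughly the first few tens of micrometres to a lower shank level. The dye-only half should be faint, with a weak or unresolved gradient. We should attribute the brightness difference mainly to better dye loading. Continued elongation and streaming after washing will confirm that the bright, tip-focused tubes are suitable as a baseline.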